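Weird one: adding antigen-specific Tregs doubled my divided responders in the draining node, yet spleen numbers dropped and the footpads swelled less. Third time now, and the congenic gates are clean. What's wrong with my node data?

Probably nothing. My best bet is that the Tregs are keeping responders in the draining node. Cells that divide but fail to leave would give you more in the node, fewer in the spleen and less swelling. The Tregs may be restraining division too: control nodes lose their most divided cells, so a single harvest can show more responders and even greater dye dilution in the suppressed group.

First check that the doubling holds as absolute numbers per node, ideally with counting beads, since a less inflamed, smaller node can inflate percentages. If it does, the main alternative is timing: control responders may have peaked and left, while suppressed ones are running late. Less likely, they leave normally and then die.

Next time, harvest node, blood, spleen and footpad on consecutive days, starting with days 3, 4 and 5 and extending until control node counts fall, since the difference can reverse within a day. Read counts and dye profiles across sites together. Retention predicts node counts that hold or rise as control nodes empty, with fewer cells elsewhere, whereas delay gives the same curve shifted later. Stain for CD69, CD62L and CXCR3, and add active caspase-3 for death and an IFN-gamma restimulation for effector function. Surface S1PR1 is fiddly, so qPCR on sorted responders is easier.

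For a direct test, block egress in both groups with FTY720, about 1 mg/kg daily from just before immunization, and confirm that divided responders are nearly absent from the spleen. If control node counts catch up, that points to exit, and if they overtake with more dye dilution, the Tregs are also restraining division. If the Treg group stays higher, look at local proliferation, survival or recruitment.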